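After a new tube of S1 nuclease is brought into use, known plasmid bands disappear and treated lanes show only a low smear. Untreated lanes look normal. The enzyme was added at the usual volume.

The likeliest cause is too much S1. Stocks differ considerably in units per microlitre, and a fresh tube can also be more active than an old one. Excess enzyme attacks nicks and degrades double-stranded DNA, and the normal untreated lanes suggest that your plugs are sound.

1. Compare the two labels and dose by units. Check whether the old tube was actually a working dilution. Using slices from one known plasmid-positive plug, try 0.1, 1, 5 and 10 units in 200 µl for 15 minutes at 37°C. Make a fresh dilution so that you can pipette accurately.
2. If the buffer changed too, check that it is at 1× and includes the recommended salt, since low salt encourages attack on double-stranded DNA. Include a slice incubated in buffer without enzyme. A smear there implicates the buffer or incubation, so make it fresh.
3. If the buffer control is clean but no dose gives bands, extend the dilutions another tenfold. If lanes go straight from undigested to smeared, suspect a contaminated lot and request a replacement.

Run a slice treated with the old enzyme alongside, if any remains. Stop every reaction promptly by replacing the mix with cold 0.5 M EDTA, then rinse in running buffer before loading. Choose the lowest dose that gives strong, sharp bands, and write it on the tube.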